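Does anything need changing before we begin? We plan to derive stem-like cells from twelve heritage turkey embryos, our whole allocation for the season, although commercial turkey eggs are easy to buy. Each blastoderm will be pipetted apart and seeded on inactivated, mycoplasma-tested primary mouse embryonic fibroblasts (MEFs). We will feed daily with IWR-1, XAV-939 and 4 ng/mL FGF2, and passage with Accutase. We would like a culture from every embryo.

Best answer: People will warn you about infection from the feeders, but yours have been tested for the usual culprit. I am more uneasy about committing scarce material to a biological support whose reputation was earned with other species. Being standard in one system is no assurance of compatibility in the next, and a near equivalent can behave quite differently.

In your plan that support is the MEF layer. Chicken blastoderm cells mostly differentiate on it in this medium, with about nine embryos in ten giving no stem-like colonies. If turkey cells behave similarly, you could finish the season with one culture and wrongly blame the heritage stock.

For chicken, the remedy is to replace MEFs with the STO mouse fibroblast line, which supports colonies from most embryos. Using both WNT inhibitors together is no substitute for that change. As the cause is unknown, I can only suspect that turkey will rank the feeders the same way.

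Settle it with commercial eggs first. Inactivate STO with 10 µg/mL mitomycin C for two hours, wash, and plate both feeder types on gelatin a day before seeding. Assign embryos to each, keeping IWR-1, XAV-939 and 4 ng/mL FGF2 constant, and count how many give flat colonies with large nuclei. Commit the twelve only to a feeder that performs well, and freeze early, since even chicken cultures on STO last just several passages.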